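A molecule recognized through one small part seems absent whenever that part is covered. Nickel resin, for example, captures proteins by a histidine tag, yet often misses those fused to positively charged peptides. The protein is there in solution, with its tag possibly shielded.

Likewise, a lipid anchor normally betrays itself by carrying its protein into a detergent layer. After aggregation, some anchored protein stays in the water, probably because the lipid no longer faces outward. Both readouts depend on the sample's state as well as its contents.

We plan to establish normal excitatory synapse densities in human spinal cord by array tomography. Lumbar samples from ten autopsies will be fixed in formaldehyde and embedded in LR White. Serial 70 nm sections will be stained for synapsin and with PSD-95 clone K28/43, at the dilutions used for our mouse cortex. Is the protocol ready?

A single-site probe is moving to material in a different state, where lost access would look like low abundance. Its epitope is as indispensable as the tag or anchor. In autopsy cortex, K28/43 retains almost no specific labeling, possibly because of postmortem masking or alteration. Spinal cord may share this failure, making the reference densities far too low.

Add a clone screen first. Detergent or denaturant helps those protein extracts, but sections must stay intact. Compare K28/43 with its siblings K28/77, K28/74 and K28/37, which succeed in autopsy cortex, titrating on cord from several study donors. A suitable clone should give puncta beside synapsin that span at least two sections. Proceed with the best, and check low densities with a second.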